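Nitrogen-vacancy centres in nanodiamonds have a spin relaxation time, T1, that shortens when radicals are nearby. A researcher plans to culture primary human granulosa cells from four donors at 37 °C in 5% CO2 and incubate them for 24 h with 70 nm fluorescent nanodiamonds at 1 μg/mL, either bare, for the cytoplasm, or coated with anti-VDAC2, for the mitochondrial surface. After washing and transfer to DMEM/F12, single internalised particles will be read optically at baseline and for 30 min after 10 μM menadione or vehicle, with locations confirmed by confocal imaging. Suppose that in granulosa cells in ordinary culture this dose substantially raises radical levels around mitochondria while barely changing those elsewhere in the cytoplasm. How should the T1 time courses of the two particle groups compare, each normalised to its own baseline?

If this experiment misled you despite clean controls, I would trace it back to particle location. Nanodiamonds enter by endocytosis, and an antibody cannot reach VDAC2 until its particle escapes. Confocal resolution is roughly 200 to 300 nm, whereas T1 senses spins within nanometres to a few tens of nanometres, so an endosome beside a mitochondrion could pass as successful targeting. Both groups might then stay flat while the vehicle controls looked perfect.

To erase the contrast, though, nearly all the selected coated particles would have to be misassigned. Some probably will be, but 24 hours allows time for escape, and you are choosing individual particles with confirmed locations. I would expect dilution of the effect more than its loss. Checking that particles move with mitochondria and lack an endolysosomal marker would tighten this.

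The antibody coat could also reduce sensitivity by holding radicals away from the diamond, which baseline normalisation would not correct. However, a protein layer is permeable to small species, and bare particles acquire their own protein coat in culture. The handicap would have to be severe to cancel a substantial rise against almost none.

I therefore expect normalised T1 to fall progressively further below 1 for the anti-VDAC2 particles over the 30 minutes, possibly levelling off, while bare particles stay near 1 or dip slightly and vehicle traces remain roughly flat. That would support a rise in radicals near mitochondria, although the ratio of the two declines would not be a ratio of concentrations.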